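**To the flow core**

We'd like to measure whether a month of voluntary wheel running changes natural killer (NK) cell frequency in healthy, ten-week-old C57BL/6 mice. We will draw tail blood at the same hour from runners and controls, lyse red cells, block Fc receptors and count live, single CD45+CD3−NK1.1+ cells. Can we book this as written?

**Reply**

You are naming a cell type from one distinguishing marker, which can inflate a count when the sample holds other cells that share it. The risk arises when a marker is taken into a tissue or disease where its specificity was never established.

NK1.1 can mislead in that way in symptomatic SOD1-G93A spinal cord, where microglia and other myeloid cells can carry it and mimic an NK increase. Results there are mixed, and anyone studying that tissue should check lineage.

Your samples, though, are blood from healthy C57BL/6 mice. They contain no microglia or inflamed tissue macrophages, and this is a textbook setting for the gate. CD3 already removes the NK1.1-bearing T cells. Go ahead with the panel as written, and report NK cells as a percentage of live CD45+ cells.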